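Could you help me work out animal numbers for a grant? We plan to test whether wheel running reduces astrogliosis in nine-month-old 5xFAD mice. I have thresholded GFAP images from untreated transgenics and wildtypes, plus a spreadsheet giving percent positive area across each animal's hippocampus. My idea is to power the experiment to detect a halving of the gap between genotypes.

First, size-filter those masks to measure clustered GFAP separately. Staining lost away from plaques can cancel gains beside them, shrinking or inverting the gap you hope to halve. Start by keeping objects of at least 1400 µm², verify that this removes most solitary astrocytes, and fix the cutoff. Divide summed retained area by summed region area per mouse and subregion, and tabulate it beside total coverage. Findings differ between labs, so check whether your two measures disagree. Then prespecify your endpoint and calculate numbers from its gap and variance.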